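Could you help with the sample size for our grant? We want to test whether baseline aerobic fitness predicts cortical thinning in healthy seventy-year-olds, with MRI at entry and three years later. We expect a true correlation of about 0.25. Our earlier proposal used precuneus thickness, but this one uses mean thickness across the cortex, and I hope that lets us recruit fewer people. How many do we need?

Most people would treat the mean as nearly error-free and recruit about 125. However, averaging reduces true slope variance about as much as error, so expect roughly a typical region's reliability.

Estimate S, the variance of adjusted annual percentage slopes, from cohorts with at least four scans over more than four years. Estimate E as half the variance of percentage differences between separate-day rescans. Your design's reliability is R = S/(S + E/4.5). For 80% power at two-sided 5% significance, you need about 125/R completers. Repeat with several cohorts and budget for the lower R values.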